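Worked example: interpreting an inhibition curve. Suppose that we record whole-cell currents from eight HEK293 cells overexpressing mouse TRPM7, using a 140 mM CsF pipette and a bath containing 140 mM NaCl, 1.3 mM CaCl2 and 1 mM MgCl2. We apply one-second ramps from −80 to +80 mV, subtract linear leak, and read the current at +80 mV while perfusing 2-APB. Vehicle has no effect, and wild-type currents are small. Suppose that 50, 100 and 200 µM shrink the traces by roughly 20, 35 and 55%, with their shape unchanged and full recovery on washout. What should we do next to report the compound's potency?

The three points already bracket half inhibition. The inactive vehicle and full recovery argue against solvent effects or rundown, and the small wild-type currents indicate that we are mostly measuring TRPM7.

We might wonder whether potency at +80 mV applies at more physiological voltages. Appreciably voltage-dependent block would shrink one part of the ramp more than another, but these traces keep their shape. TRPM7 also passes little inward current in this divalent-containing bath, so +80 mV is the sensible place to measure it.

What remains is to define the curve better. We add concentrations such as 10, 25, 300 and 500 µM, normalize each steady response to that cell's own control current, and fit a Hill equation. Interpolating between 35% inhibition at 100 µM and 55% at 200 µM tells us roughly what to expect.

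We should report the fitted IC50 at +80 mV, with its confidence interval, Hill slope and number of cells. The present data put it at roughly 170 µM, with a slope near 1.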